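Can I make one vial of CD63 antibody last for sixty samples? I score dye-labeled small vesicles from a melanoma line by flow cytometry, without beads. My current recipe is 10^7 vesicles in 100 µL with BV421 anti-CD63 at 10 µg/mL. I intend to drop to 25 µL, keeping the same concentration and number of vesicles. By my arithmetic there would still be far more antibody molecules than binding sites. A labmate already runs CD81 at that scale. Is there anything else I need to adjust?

Best answer: Yes, adjust the vesicle number. With 10^7 vesicles in 25 µL, you could lose about three quarters of your CD63-positive calls despite the calculated excess. Going up to 20 µg/mL may not bring them back. Your labmate's experience does not settle it, because CD81 and CD9 can tolerate a volume that CD63 does not.

Try 2.5 × 10^6 vesicles in 25 µL at 10 µg/mL. That takes 250 ng of antibody instead of 1,000 ng and preserves both vesicle concentration and antibody per vesicle. Stain it beside your present recipe, from one preparation, for 45 minutes at room temperature with mixing in the dark. Switch only if the positive percentages agree. Brightness is a poor guide, since it can hold steady as the percentage falls.

Also check whether extra antibody, extra volume or fewer vesicles lifts the result further, using an isotype at every dose. Even 100 µL is not proven to label everything. The effect is known for few reagents and its cause is unsettled, so repeat the check for any new marker or clone.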